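How can a deeply sequenced genome be missing genes that the organism has? In bacteria of extreme GC content, assemblers that build first from short reads can leave out large regions, perhaps because library preparation disfavours them or repeats collapse. The result looks respectable until it is compared with a separate long-read assembly.

Signs of quality describe the material that was recovered, and say little about the rest.

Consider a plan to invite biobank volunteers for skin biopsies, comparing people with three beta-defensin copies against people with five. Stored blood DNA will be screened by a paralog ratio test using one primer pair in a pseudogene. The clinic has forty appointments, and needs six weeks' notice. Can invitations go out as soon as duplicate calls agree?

An irreversible choice is about to follow from one selective copying step. Sequences that the step rejects will be rejected in the duplicate too. Amplification here corresponds to building from short reads, and agreeing duplicates offer the same false comfort as deep coverage. The omitted region is a repeat copy whose primer site carries a variant, as is especially likely in a pseudogene.

The particular behaviour of this test is that one whole copy vanishes, leaving a well-centred integer. Some invited “threes” could really have four copies, and some “fives” six, so biopsies would be spent on people outside the intended groups.

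Schedule confirmation before invitations. Shortlist more than forty people, recording calls as “3 detected, 4 not excluded” or “5 detected, 6 not excluded”. Type everyone shortlisted by multiplex ligation-dependent probe amplification at several sites in the repeat, regardless of confidence score. Book those whose results agree, and hold discordant cases for investigation.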